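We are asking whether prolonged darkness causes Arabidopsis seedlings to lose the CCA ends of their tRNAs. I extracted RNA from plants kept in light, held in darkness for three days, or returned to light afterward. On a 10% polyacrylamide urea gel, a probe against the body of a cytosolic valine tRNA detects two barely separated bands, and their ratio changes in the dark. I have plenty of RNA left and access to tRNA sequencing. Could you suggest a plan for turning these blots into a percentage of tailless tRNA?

The customary approach is to call the faster band tailless, but a three-nucleotide difference is too small to guarantee that order. Threonine tRNA from starved Trypanosoma brucei actually runs higher without its CCA on 8% polyacrylamide with 7 M urea, possibly because of residual folding. That does not tell us the direction for your plant tRNA on a 10% gel. You will have to find it, because a swapped assignment would reverse your conclusion about darkness.

1. Begin with the 3′ ends, since everything else rests on them. Deacylate RNA from darkened seedlings under mildly alkaline conditions and clean it up. Incubate half with CCA-adding enzyme, CTP and ATP, and half without enzyme. Run both on your usual gel. A trimmed band should move into the mature position, whether that means going up or down. If nothing moves, check the enzyme on a known tailless transcript before drawing conclusions.
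2. Compare the deacylated sample with untreated RNA. If alkali alone merges the bands, charging is the likely explanation.
3. Reprobe for the leader and trailer to see whether either band is a precursor.
4. Put the light, dark and recovery samples in adjacent lanes, and follow the band that responded to the enzyme.
5. Sequence those samples and sort reads into full, partial and absent tails, allowing for CCA being added after transcription. Look for the same trend as on the blot. Library preparation is too biased to expect identical numbers.
6. Add synthetic versions of this tRNA with and without CCA as markers. Give them only supporting weight, because they are unmodified.

Accept the labels once the enzyme test, sequencing and light series tell the same story. Then use background-corrected signals from the lanes without enzyme to calculate 100 × trimmed/(trimmed + intact), omitting any half-size fragments. Repeat the assignment for each additional tRNA you probe.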